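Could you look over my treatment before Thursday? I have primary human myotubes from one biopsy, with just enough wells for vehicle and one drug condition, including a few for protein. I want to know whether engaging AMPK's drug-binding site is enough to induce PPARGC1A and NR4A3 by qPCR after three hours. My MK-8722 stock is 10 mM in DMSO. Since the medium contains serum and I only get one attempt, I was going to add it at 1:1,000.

Use a tenth of that. Your dilution gives 10 µM, where MK-8722 can reduce mitochondrial ATP production even though the cells look fine. AMP can then stimulate AMPK, and you could not say whether drug binding alone had induced your genes. With no cells for a titration, about 1 µM is the sensible default. Serum might bind some drug, but guessing at that does not justify ten times more.

Mix 5 µL of stock with 45 µL of DMSO to make 1 mM. Add 1 µL of this per mL of medium, and give the controls the same 0.1% DMSO.

Harvest your protein wells at three hours too. You hope to see ACC and raptor strongly phosphorylated, with AMPK Thr172 looking much like vehicle. If Thr172 climbs, hold off on the mechanistic claim until you can check respiration, since either stress or protection from phosphatases could explain it.

The default comes from limited, short-term evidence. When more cells arrive, test 0.1 to 10 µM in your medium and keep the smallest dose giving strong substrate signals.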